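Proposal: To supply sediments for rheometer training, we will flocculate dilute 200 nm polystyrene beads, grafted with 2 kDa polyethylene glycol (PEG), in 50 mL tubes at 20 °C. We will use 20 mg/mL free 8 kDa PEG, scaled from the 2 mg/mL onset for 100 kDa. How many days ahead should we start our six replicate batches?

Review: The timetable rests on a dose extrapolated from another class of material, and such estimates cling to their starting point. Human serum thus leads people to overestimate a cholesterol transporter's role with mouse serum, possibly because the sera differ in acceptor content. Your starting point is the potent long chain, so all six batches will probably remain dispersed, however early you begin.

These beads need 40–50 times more 2–8 kDa PEG by mass, about 80–100 mg/mL, for reasons still unconfirmed. The evidence is limited, so first schedule a pilot spanning 40–150 mg/mL, from a 300 mg/mL stock. Above onset, expect rapid settling. Time it in your own tubes, and book the training from that.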